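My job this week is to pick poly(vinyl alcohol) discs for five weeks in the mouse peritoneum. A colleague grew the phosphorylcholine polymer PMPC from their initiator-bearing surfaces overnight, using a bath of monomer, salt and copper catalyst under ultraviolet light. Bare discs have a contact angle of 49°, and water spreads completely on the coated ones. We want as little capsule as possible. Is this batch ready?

Not yet, because nothing in that bath limited chain length. Complete wetting may mean a rough, micrometre-thick brush, which can provoke far more fibrosis than bare gel. I will compare coated and bare discs using identical profilometry settings. If roughness is up severalfold, I will remake them with 500 mM monomer and 50 mM sacrificial initiator. Length is roughly conversion × [monomer]/[free initiator], giving about ten units. The angle should barely move, so surface phosphorus must confirm grafting. Roughness is only the likely cause, and I will implant bare controls too.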